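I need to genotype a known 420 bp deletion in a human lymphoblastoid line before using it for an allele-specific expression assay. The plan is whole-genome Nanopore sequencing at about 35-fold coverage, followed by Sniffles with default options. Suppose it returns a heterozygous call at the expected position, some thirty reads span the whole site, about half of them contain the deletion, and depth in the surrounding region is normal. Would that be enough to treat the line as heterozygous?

A hasty reading of a lone heterozygous call can get the other allele wrong, by assuming that it is intact just because nothing else was reported. That matters with very large events. At PRKN, default Sniffles can call one deletion while its coverage filter removes another of around 250 kb, so a compound heterozygote appears to be a carrier. Such cases need a second run with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and a depth review. Large gains can be missed even then, and call for optical mapping.

In the case you describe, you would be looking straight at both alleles. Your deletion is much shorter than a read, so each spanning read shows whether its molecule has those 420 bases. About half would have them and half would not. If a large deletion had removed this site from the other chromosome, the intact reads would be absent and the surrounding depth would fall by about half. A large gain would raise the depth and would usually skew the allele balance.

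The routine checks are all you need:

1. Confirm that the position and length of the call agree with the known variant, allowing for slight alignment wobble at its edges.
2. Open the site in IGV and check that the spanning reads map confidently and extend well into both flanks.
3. Count the reads with the gap and those that run through intact. With thirty reads, a modest departure from an even split is ordinary sampling variation.
4. Note the flanking depth beside the genome average, and save the counts with the call.

Your question concerns this one site, and the reads answer it directly, so a relaxed run or an optical map would add nothing to the decision. If the data look as you suppose, accept the heterozygous genotype and go ahead with the expression assay.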